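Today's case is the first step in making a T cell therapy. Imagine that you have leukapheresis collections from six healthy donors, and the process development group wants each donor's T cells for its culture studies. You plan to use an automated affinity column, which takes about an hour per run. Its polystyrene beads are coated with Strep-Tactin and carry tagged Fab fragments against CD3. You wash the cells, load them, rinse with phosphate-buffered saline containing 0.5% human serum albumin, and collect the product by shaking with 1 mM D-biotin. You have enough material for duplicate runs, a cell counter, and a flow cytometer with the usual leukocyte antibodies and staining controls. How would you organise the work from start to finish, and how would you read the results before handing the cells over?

Let's start with what goes in. A full collection holds roughly 10 billion leukocytes, about half of them T cells, so half a collection presents around 2.5 billion targets. Could we saturate the column? If it held one billion, recovery would stop at 40% despite excellent purity. We therefore load by CD3 count, below the rated capacity, and keep the flow-through.

Next we compare the biotin sources. Plasma contains roughly nanomolar biotin, and washing lowers that further. Our eluent is about a million times stronger, so plasma carryover won't strip the column. Conversely, 1 mM supplies 1,000 nmol per mL against roughly 75 nmol of sites per mg of Strep-Tactin, which is ample for release.

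Could leftover Fab hide CD3 from our stain? These reversible reagents depend on avidity. Once freed, the weak monomers fall off in roughly seconds to minutes, so washing the product should clear them.

Now we can schedule. Twelve runs mean about twelve instrument hours plus turnaround, so we book two fresh donors a day and run their duplicates back to back. We count and stain each collection, wash away plasma and platelets, load, rinse, elute and wash again. We then count and stain the product, flow-through and rinses for viability, CD45, CD3, CD4, CD8, CD14, CD19 and CD56.

We read purity as the CD3-positive fraction of live leukocytes, and recovery as live T cells out divided by live T cells in. Roughly, we expect purity and viability around 90% or better, most T cells recovered, and a CD4:CD8 ratio near the starting one. T cells in the flow-through suggest overloading or poor capture, while cells missing from every fraction suggest incomplete release. Products meeting the agreed criteria go over separately by donor, with counts, composition and processing times.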